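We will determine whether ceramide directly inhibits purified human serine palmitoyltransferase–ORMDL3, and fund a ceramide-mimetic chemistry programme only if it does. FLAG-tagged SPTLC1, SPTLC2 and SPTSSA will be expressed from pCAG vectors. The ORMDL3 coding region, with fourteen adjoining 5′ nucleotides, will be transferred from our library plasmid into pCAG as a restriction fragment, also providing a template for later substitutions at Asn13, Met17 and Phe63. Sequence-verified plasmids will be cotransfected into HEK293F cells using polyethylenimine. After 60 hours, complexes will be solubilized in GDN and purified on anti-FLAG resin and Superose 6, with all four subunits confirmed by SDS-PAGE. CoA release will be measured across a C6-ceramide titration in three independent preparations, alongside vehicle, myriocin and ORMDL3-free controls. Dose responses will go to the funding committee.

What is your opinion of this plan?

Since a negative result would end the programme, we should ask how a ceramide-sensitive enzyme could look insensitive here. Poor delivery is one possibility, but C6-ceramide is comparatively easy to disperse, and a titration allows for some partitioning into GDN. Endogenous ceramide might copurify and narrow the response, although activity relative to the ORMDL3-free enzyme should reveal a complex that is already strongly inhibited. Myriocin accounts for CoA released by unrelated routes, while the ORMDL3-free preparation should expose nonspecific inhibition or interference with detection.

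The fourteen nucleotides travelling with ORMDL3 deserve more thought. ORMDL3 inhibits by placing its extreme N-terminus in the substrate-binding region of the enzyme, and ceramide stabilizes that arrangement. Its membrane helices can hold it in the complex even when that terminus is altered. We could therefore purify an assembled, active enzyme that has lost its response to ceramide.

Could this fragment cause that? If the extra sequence contains an in-frame ATG, perhaps within an old cloning site, translation could begin early and add a few residues. Alternatively, a poor context around the proper start could let ribosomes scan on to Met17 and omit the inhibitory segment. The sequence may well be a harmless leader, but we have not been told. Sequence verification only shows that the plasmid matches its map, and SDS-PAGE would miss a short extension and could overlook a small truncation. None of the assay controls shows that ORMDL3 is capable of inhibiting.

I would proceed with two precautions. Before transfection, we should read those nucleotides and the vector junction, rebuilding with a clean Kozak sequence if there is an upstream ATG or a weak start. Before reporting a flat dose response, we should confirm the native N-terminus of the purified ORMDL3 by mass spectrometry. I am fairly confident that an altered terminus would risk a false negative, though unsure whether this construct has one, and looking at the sequence takes minutes.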